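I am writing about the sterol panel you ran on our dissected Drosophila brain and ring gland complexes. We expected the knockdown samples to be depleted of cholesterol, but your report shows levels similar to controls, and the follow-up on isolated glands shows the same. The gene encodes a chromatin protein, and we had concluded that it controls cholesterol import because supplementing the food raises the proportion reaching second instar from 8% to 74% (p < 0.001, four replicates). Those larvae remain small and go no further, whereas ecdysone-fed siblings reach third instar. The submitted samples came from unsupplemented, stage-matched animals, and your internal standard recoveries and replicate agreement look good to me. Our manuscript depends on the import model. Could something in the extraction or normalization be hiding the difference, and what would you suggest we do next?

An analytical problem is unlikely to be hiding substantial depletion. Recoveries and replicates are good, and the isolated glands remove the main concern, dilution by brain tissue. I would treat the result as real.

Your feeding result also falls short of showing an import defect. Extra cholesterol can push most larvae with a broadly weakened ecdysone pathway through one molt, so reaching second instar does not locate the defect, however small the p value. An adequate dose should largely restore development if supply is the problem, whereas yours stall small and ecdysone takes them further.

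Two things are worth checking in the existing data. If knockdown glands are smaller, normalizing to protein could conceal less cholesterol per gland, so compare both, although less cholesterol in a proportionally smaller gland would not show an import defect. Also check whether the values represent free or total cholesterol, since a total can conceal a shift between free sterol and esters.

I would consider these explanations, in order:

- The gland may underexpress ecdysone biosynthetic genes, which is plausible for a chromatin protein. Measure neverland, spookier, shroud, phantom, disembodied and shadow in stage-matched glands by qPCR or RNA-seq.
- Gland growth or endoreplication may be impaired. Compare cell number, nuclear size and DNA content.
- Cholesterol may enter but remain inaccessible, as in Npc1a mutants, though I would expect fuller rescue. Filipin staining with a lysosomal marker would reveal trapping that our bulk measurement cannot.

The quickest functional test is to feed vehicle, cholesterol, fresh 7-dehydrocholesterol, ecdysone and, if obtainable, 5β-ketodiol side by side. Include an Npc1a knockdown, which cholesterol should fully rescue. Score the furthest stage reached, and compare each precursor's third instar fraction with ecdysone's on day 5 at 25 °C. A jump to full rescue places the last limiting step between those two compounds, while gradual improvement suggests a pathway-wide reduction. Rescue only by ecdysone fits a late or broad block. Dose and uptake can also shape these patterns, so confirm with the transcripts.

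To retain the import claim, you would need to show reduced uptake directly, for example with a short pulse of labeled cholesterol in isolated glands. Higher ecdysteroid titers after cholesterol feeding would not suffice, since weakened pathways respond too. Otherwise, I would include the sterol data and reframe the manuscript around a requirement for ecdysone production that dietary cholesterol partly relieves, provided titers in sterol-fed and unsupplemented larvae confirm it.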